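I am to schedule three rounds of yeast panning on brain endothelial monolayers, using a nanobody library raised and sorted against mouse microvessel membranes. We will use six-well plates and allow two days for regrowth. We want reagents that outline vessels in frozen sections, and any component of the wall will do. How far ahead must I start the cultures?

Scraping a well collects everything in it, and whatever is harvested alongside a target tends to be counted as target. Vesicle pellets from infected cultures, for instance, include virus particles whose RNA looks like vesicle cargo.

My equivalent is extracellular matrix, which both the membranes and the monolayers can contain. Its binders can outnumber cell-surface binders, so a hunt for surface receptors would need subtraction plates started a week early.

But that error requires a claim about the cell surface, and I am making none. Basement membrane is part of the wall, and its binders outline vessels. Subtracting them would discard useful clones. I'll seed ordinary monolayers just in time to reach confluence for each round, pan directly, and screen clones on sections.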